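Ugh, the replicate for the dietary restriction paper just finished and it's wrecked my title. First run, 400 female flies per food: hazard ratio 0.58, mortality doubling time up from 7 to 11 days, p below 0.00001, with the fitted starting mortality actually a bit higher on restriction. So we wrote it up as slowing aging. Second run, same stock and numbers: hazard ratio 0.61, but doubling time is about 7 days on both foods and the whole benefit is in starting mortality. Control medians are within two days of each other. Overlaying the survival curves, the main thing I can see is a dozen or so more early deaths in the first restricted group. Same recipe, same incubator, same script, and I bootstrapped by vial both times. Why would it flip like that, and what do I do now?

Those early deaths are the likeliest culprit. Gompertz slope and intercept trade off, so extra early deaths raise starting mortality and flatten the slope, mimicking slower aging. The split can therefore flip while the hazard ratio holds. Bootstrapping vials misses variation between runs, so even your tiny p value describes only that cohort.

- Refit both runs from a common age past those deaths, using left truncation and several cutoffs. If 11 days falls toward 7, you have your explanation. Also try Gompertz-Makeham, and report these alongside the full fits.
- Check whether the deaths cluster by vial or date, suggesting sticky food or handling.
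- If the slope difference survives, it may really depend on conditions. Test it between runs and do a third cohort with fresh food batches and a prespecified analysis.

I'd retitle around restriction reducing mortality by about 40%, which replicated nicely, and show both runs' curves and parameters with intervals. Don't claim slower aging or a purely baseline effect unless that pattern recurs at similar size in independent cohorts.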